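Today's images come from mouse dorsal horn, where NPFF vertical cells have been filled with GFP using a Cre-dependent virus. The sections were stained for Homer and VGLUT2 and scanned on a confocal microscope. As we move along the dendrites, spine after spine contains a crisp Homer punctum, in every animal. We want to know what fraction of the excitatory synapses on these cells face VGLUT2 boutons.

The usual approach is to count Homer puncta, and its flaw is that sensitivity depends on cell type. On dorsal horn GRPR neurons, many synapses barely stain despite bright neighbours and normal Homer1 mRNA, so those cells need Cre-dependent viral PSD95-tagRFP alongside the fill. Here, however, we have NPFF cells whose own spines consistently show clear puncta. We can go ahead with Homer. Hide the VGLUT2 channel, mark puncta in filled spines and shafts, then reveal it and divide the number facing a labelled bouton by the number marked.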